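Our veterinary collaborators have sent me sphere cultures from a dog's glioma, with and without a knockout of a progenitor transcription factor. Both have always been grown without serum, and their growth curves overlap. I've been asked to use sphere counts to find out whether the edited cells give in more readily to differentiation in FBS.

Glioma sphere counts in serum can collapse and then rebound weeks later, so matching early losses needn't mean matching stemness. I'll therefore carry whole flasks through the die-off, saving suspended cells whenever I feed, and compare new floating spheres after at least four to five weeks. Each fraction gets its own lysate, as the control monolayer may stop expressing the factor. This behavior is known mainly from human H3K27M cultures, so I'll pilot the unedited dog cells. If their spheres haven't returned after a few months, these counts can't answer the question.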